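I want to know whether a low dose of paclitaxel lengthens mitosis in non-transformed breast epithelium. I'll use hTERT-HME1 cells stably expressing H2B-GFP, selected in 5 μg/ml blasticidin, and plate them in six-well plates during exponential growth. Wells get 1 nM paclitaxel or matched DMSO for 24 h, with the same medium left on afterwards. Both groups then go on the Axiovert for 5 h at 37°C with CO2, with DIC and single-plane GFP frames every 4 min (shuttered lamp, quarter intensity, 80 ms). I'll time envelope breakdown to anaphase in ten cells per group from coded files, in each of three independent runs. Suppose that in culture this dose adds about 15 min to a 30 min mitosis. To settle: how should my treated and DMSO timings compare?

Let's start with the light, since blue excitation can damage cells and delay mitosis by itself. Five hours at one frame every 4 min gives us about 75 exposures of 80 ms, or 6 s in total, at quarter intensity in a single plane. That is a gentle regime. Both groups receive it, so to create a false 15 min gap, it would have to harm treated cells selectively and substantially, which is unlikely. DMSO cells dividing in about 30 min both early and late in the movie would confirm that the light is tolerated.

Next we can ask whether the time window distorts the comparison. Each event is placed to within one 4 min frame, while our expected difference spans nearly four frames. A 45 min mitosis also fits easily into 5 h, provided we pick cells that enter with at least 90 min of filming left, so that slow ones aren't cut off. The medium stays on, so the drug is still acting while we watch.

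We should therefore see about 30 min from envelope breakdown to anaphase in DMSO and about 45 min in paclitaxel. That is seven or eight frames against about eleven, or roughly 1.5 times as long, probably with more spread among the treated cells.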